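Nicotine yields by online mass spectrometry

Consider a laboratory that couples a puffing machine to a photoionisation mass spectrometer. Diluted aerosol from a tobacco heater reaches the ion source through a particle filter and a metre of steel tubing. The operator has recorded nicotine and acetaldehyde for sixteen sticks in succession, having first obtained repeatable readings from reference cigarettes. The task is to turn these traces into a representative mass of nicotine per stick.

The most trustworthy sticks are those measured just after cleaning. Heated-tobacco condensate can collect upstream of any detector, absorbing nicotine and releasing it slowly. As the deposit grows, peaks become smaller and later, so an eventual plateau can understate the yield. Cigarettes may escape this effect and cannot validate the inlet.

For each stick, subtract the peak time of acetaldehyde from that of nicotine. Plot this lag and the yield against stick number, using Y = Q × ∫(C − background) dt. Here Q is total diluted flow and C is diluted mass concentration, at matching temperature and pressure. Integrate through the tail.

Retain sticks from the first onward, ending before lag rises or yield declines. Three or four is a provisional allowance, since evidence on the onset is limited and each inlet needs its own test. Replicate in short runs with clean tubing and new filters, and report the cutoff with the mean and spread of the run averages.

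Finally, verify that cleaning restores the response, and compare with pad collection and chromatography, because even an unused filter can trap nicotine in droplets.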